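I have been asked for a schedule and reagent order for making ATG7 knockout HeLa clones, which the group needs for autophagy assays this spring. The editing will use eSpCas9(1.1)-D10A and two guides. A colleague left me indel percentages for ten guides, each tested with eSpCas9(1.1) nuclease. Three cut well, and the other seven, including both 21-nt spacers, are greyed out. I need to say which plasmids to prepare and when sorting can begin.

The sorting date depends on having a good pair, and this spreadsheet cannot choose one. A guide that cuts poorly with the nuclease, even an extended one, can work well with the matching nickase beside a strong partner. I will therefore prepare every guide that belongs to an opposite-strand, PAM-out pair within about 100 bp, greyed out or not. I will screen those pairs in triplicate with eSpCas9(1.1)-D10A, ranking them by (day-10 knockout fraction − background) / day-3 transfected fraction. Sorting goes on the calendar after I have repeated and sequenced the leaders.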